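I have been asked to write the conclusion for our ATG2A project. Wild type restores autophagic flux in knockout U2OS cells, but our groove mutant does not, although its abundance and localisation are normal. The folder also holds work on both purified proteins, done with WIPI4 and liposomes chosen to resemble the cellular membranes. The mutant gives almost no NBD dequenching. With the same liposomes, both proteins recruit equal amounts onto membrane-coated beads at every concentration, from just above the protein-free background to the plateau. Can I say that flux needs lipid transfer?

What else could explain the failed rescue? ATG2A holds two membranes together as well as moving lipid between them, and a mutation aimed at transfer might weaken that hold. This becomes a problem when tethering is impaired or has never been measured. Normal localisation would not reassure me then, because a protein can reach one membrane without catching another. Neither would low dequenching, which poor tethering also produces.

Here, though, the bead experiment measures tethering directly, and it used the very mutant we put into cells. The proteins match below the plateau, so saturation is not concealing a difference. The protein-free sample accounts for liposomes sticking unaided. The lipids and binding partner are relevant and are shared with the transfer assay. Our mutant therefore keeps tethering while losing both transfer and rescue.

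The usual reading stands, and I need no further experiment or tethering caveat. I will put the bead curves beside the rescue data and write: "The mutant tethered membranes normally but was defective in lipid transfer and failed to restore flux, supporting a requirement for lipid transfer by ATG2A."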